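An antibody blot is meant to identify a protein by recognition and size. After DNA damage, some cells show a small band resembling a fragment of focal adhesion kinase. It is really FRNK, a separately made protein identical to the kinase's tail, which neither size nor a tail-binding antibody reliably distinguishes.

Native activity gels have a similar weakness. The enzyme SOD1, tagged with green fluorescent protein, runs so near a mouse cell's own SOD1 that host activity is credited to the fusion. Both methods give one name to whatever occupies a position.

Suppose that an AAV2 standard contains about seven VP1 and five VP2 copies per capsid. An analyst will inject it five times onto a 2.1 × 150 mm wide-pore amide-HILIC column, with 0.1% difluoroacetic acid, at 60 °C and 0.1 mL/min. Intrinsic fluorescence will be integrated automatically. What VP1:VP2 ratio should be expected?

Here too, position supplies the name, so a close neighbour's signal can be misassigned. The VP2 window corresponds to the expected band, and encroaching VP1 to FRNK or the host enzyme. The direction is a particular fact of this separation: heat weakens retention, and the resulting overlap favours VP2. Expect three peaks and closely agreeing injections, but a ratio as little as half that from a cool column, wrongly ranking VP2 first.

Unlike FRNK and a matching fragment, these proteins can be pulled apart. Set the column near 25 °C, load at 85% acetonitrile, and try 64.5% to 58.5% over 21 minutes, allowing for later elution. VP3 emerges first, followed by VP1 and VP2, separated almost to baseline. Only then divide each area by its protein's tryptophan count and scale the total to 60, since that correction cannot repair overlap.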